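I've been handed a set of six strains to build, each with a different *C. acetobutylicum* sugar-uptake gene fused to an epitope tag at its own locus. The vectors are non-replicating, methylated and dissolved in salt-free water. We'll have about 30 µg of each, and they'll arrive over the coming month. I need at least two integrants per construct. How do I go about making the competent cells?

Arcing is the first fear with so much DNA in a cuvette, but these preparations bring no salt with them. The real difficulty is that success takes two unlikely steps in succession, entry and then integration, so any loss at the first can leave nothing at the second. And entry may depend on how long the recipients have been growing. Young cultures can transform far better than older ones, although why is unsettled.

With these vectors I can expect only about 10–20 integrants even from good cells. If I defaulted to the classic OD600 0.8–1.0 harvest, I might see none, and wrongly decide that the tags were harmful.

I'll catch the cultures at OD600 0.2–0.25 instead, growing about five times as much rather than waiting for more cells. A 320 mL culture, washed twice in ice-cold anaerobic sucrose-phosphate buffer and resuspended in 1.6 mL, covers two or three pulses, so I'll start with a litre. After adding DMSO to 10%, I'll freeze 590 µL portions at −80°C, where they reportedly last eight weeks. Each will get 20 minutes thawing on ice, at least 10 µg of vector and four hours of recovery.

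Since other labs' results are mixed, I'll test a thawed portion with a methylated replicating plasmid now, and another late in the month. If efficiency is near 10³ per microgram, I'll review harvest density and methylation before using any tagging vector.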